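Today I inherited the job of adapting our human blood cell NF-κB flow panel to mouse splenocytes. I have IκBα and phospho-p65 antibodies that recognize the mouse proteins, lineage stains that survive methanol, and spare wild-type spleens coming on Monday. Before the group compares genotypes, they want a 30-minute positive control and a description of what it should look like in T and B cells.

The habit is to assume that T cells need PMA plus ionomycin, but that imports a cytokine requirement into an early signaling assay. In human PBMCs, 50 nM PMA alone activates NF-κB through protein kinase C in virtually all T and B cells by 30 minutes, with no robust monocyte response.

My working prediction is therefore that both lymphocyte populations will shift completely. I can't assume mice match, so Monday's tubes will be vehicle, PMA, and PMA plus ionomycin. If PMA alone lowers IκBα and raises phospho-p65 throughout both gates, I'll adopt it.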